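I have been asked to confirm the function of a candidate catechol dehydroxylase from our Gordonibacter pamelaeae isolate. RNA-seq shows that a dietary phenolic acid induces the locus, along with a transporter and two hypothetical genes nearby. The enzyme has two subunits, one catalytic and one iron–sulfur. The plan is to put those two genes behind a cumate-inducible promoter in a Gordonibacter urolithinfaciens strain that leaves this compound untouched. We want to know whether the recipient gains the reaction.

Annotation is a poor guide to which genes around a dehydroxylase are needed for activity. That matters when a three-subunit Eggerthella-type enzyme moves into Gordonibacter, because it depends on accessory genes from its own cluster, some of which look irrelevant. For such an enzyme I would clone every induced neighbor.

This one, however, is a two-subunit enzyme from Gordonibacter. That type has been expressed without transferring an accessory set, so I have no reason to enlarge the insert. The two-gene plan stands, and I will proceed as follows.

1. I will amplify both subunit genes in their native order, keeping their ribosome-binding sites, and assemble them behind the cumate promoter.

2. I will sequence the plasmid so that a cloning error cannot be mistaken for a wrong functional assignment.

3. I will introduce the construct and the empty vector into separate batches of the recipient, then confirm the selected colonies by PCR.

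4. I will grow independent transformants anaerobically with the phenolic acid, with and without cumate. The donor isolate will be my positive control, and sterile medium with substrate will reveal any chemical breakdown.

5. I will sample at the start and at intervals through growth, then measure the dehydroxylated product by LC–MS/MS against an authentic standard. Substrate loss alone would be weak evidence because catechols can oxidize, and a protein band would show only expression.

6. I will assign the function if induced cultures form product clearly above the empty-vector background. A little product without cumate could simply reflect a leaky promoter.

If nothing forms, I will check induction and protein production, then reconsider whether this compound is the enzyme's substrate. I can order the primers for the two genes today.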